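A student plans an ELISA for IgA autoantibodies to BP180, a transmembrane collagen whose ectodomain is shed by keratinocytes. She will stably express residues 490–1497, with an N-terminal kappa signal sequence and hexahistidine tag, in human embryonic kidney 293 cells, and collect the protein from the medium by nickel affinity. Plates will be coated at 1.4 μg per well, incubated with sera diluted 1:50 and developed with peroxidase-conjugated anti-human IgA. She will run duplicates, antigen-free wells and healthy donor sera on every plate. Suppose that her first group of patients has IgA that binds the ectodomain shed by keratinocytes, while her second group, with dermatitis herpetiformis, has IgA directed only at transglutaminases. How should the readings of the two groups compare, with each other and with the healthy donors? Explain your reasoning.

If I follow one of these polypeptides, its kappa signal first takes it into the endoplasmic reticulum, where it meets collagen-modifying enzymes and other copies of itself. I wonder whether it can trimerise without its membrane anchor. It retains the juxtamembrane NC16A region, which helps align the chains, and all the collagenous domains. The shed ectodomain also stays trimeric without an anchor, and 293 cells can hydroxylate and fold collagens, helped by ascorbate in the medium. Assembly therefore seems likely. To erase the signal, misfolding would have to remove most of the epitopes seen by polyclonal sera, including linear ones that need no helix.

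Next the molecule waits in warm medium, binds nickel, is eluted and settles onto plastic. Some copies may be nicked, locally unwound or stuck face down. Yet at 1.4 μg per well, many copies in different orientations should still display the relevant surfaces when serum arrives. I do notice that it starts slightly upstream of the natural shedding sites, so an antibody requiring the freshly cut end could miss it. That could weaken individual sera, but most of the group would need to recognise only that end to change the overall result, which seems unlikely.

When the first group's serum arrives, IgA finds essentially the same sequence it recognises on the shed protein, stays through the washes and captures the conjugate. With dermatitis herpetiformis serum, the IgA finds no transglutaminase epitopes on the purified collagen and washes away.

I therefore expect the first group to read clearly higher than both other groups, with a spread reflecting titre. The dermatitis herpetiformis readings should be low and overlap those of healthy donors after subtraction of the antigen-free wells.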